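Consensus land cover maps are meant to tell ecologists which habitats a species uses. But their scores also reflect agreement among source maps, so species in poorly classified places can seem to avoid nearly every habitat.

I also read about scoring repeatable evolution as the fraction of mutated genes that populations share. Short-lived private mutations dilute that fraction, making a treatment with many look less repeatable. Both scores have an unadvertised second input.

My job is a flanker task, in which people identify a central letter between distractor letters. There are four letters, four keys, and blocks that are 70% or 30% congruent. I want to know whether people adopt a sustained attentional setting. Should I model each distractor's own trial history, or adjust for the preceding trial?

My blocks, like those places and treatments, may differ in a second input and so earn a false label. Here it is how often a distractor recurs with the same response. Such recurrences mostly speed congruent trials in the 70% block, so I could mistake them for relaxed attention.

I'll model each distractor's history. Stroop words retrieve their last response even across intervening trials, which adjusting for the preceding trial misses, and this can account for the entire block difference. Labs disagree, and letters may behave differently, so I must check. Before exclusions, I'll find each flanker's last appearance as a flanker in that person's block, code response match as ±0.5, and see whether adding it removes the congruency-by-block interaction.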